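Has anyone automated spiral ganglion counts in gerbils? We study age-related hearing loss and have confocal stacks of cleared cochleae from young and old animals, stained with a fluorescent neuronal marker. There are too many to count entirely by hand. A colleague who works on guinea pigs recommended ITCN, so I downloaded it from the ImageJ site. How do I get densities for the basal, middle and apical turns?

You probably need a different download. There are two versions of ITCN, and yours reportedly has no adjustable threshold, leaving it at 0.0. It probably treats dim peaks as neurons, so entering the right cell size and pressing the button can give badly inflated numbers. In guinea pig material, expect something like 1.6 times the manual count. The excess in your gerbils has to be measured.

1. Look for a threshold field. If there is none, switch to the UC Santa Barbara version and begin at 0.1. This is the most important step.

2. Measure your cells. The guinea pig settings are a 17 µm diameter and an 8.5 pixel minimum distance with a 10× objective, and you should adapt them to your neurons and pixel size.

3. Draw around Rosenthal's canal in about five mid-modiolar sections for each region, record the areas and run the counter.

4. Give a subset of those exact outlines, covering every turn and both ages, to someone who knows neither the ages nor the automated results. Have them count by hand.

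5. For each turn, divide the manual total by the automated total, and multiply that turn's automated counts by the result. The error can vary along the cochlea, so one overall factor could distort your regional pattern.

6. Convert to neurons per 10,000 µm² with 10,000 × corrected count / area in µm².

7. Publish the software source, threshold and factors, and find out the same details for any paper you compare against.

Your colleague may multiply old counts made at 0.0 by 0.63. That is a rough whole-cochlea conversion with limited validation, intended for guinea pig tissue imaged with autofluorescence and vimentin labelling, and it never applies to counts made at 0.1. Your species and stain need their own calibration. Likewise, the usual density of about 20 and the warning level of 30 are guinea pig figures.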